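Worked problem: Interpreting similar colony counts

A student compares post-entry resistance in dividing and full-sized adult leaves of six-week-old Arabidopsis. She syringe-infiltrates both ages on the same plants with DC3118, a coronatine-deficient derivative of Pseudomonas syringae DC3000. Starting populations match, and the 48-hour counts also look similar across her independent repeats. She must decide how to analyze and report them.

The natural first move is to compare mean log counts and take the answer at face value. Before doing so, consider the inoculum. Equal counts can mislead with wild-type DC3000, whose coronatine may conceal the greater resistance of mature leaves, probably by weakening salicylic acid defenses. Such counts call for a parallel test with a mutant lacking coronatine. This student's strain already lacks it, so coronatine cannot have closed the gap, and the ordinary analysis stands.

Convert each count to log₁₀ CFU/cm². Fit leaf age as the factor of interest, with experiment as a block, and account for samples that share plants. Report the young-minus-mature difference with its 95% confidence interval.

A narrow interval around zero supports similar resistance to this strain under these conditions. A wide interval calls for more replication. Evidence for an age effect is mixed across laboratories, so finding none is credible. She should check it by plotting each repeat separately and confirming that opposing differences have not canceled out.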